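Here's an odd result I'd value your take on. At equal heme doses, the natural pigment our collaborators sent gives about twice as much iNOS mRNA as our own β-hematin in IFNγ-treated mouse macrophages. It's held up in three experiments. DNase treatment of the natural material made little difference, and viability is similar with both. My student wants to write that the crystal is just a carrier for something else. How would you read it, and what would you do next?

The difference looks real, but "just a carrier" goes too far. My best bet is that associated lipids, proteins or endotoxin add to the crystal's effect, though crystal size and uptake could also contribute. Rapidly precipitated β-hematin can be nanocrystalline and more potent than parasite-sized synthetic crystals, so it could even be narrowing your gap. The DNase result argues against DNA only if digestion actually removed it.

First compare uptake, check both preparations by scanning electron microscopy for similar size (about 0.5 to 1 µm), and test them for endotoxin and mycoplasma. Then strip the natural pigment with protease, detergent and solvent, and compare it with intact pigment and β-hematin at three heme doses, including IFNγ alone. Also test the lipid extract by itself, on β-hematin and on inert beads, measuring nitrite alongside mRNA.

If stripping removes activity and coated beads restore it fully, your student has a case. If stripped crystals still exceed IFNγ alone, the crystal probably contributes too.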